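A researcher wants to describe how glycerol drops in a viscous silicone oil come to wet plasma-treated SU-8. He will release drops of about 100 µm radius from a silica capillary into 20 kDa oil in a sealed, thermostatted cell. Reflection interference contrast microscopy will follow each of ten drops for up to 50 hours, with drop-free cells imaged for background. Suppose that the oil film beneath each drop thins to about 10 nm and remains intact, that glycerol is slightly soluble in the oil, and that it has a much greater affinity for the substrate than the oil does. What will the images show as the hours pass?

An intact film prevents direct contact, but I don't think it prevents transfer. Glycerol can dissolve in the oil, cross 10 nm in well under a second, and collect on a surface that prefers it. Low solubility slows that supply, but the short path and long observation favour visible accumulation.

Could the polymer itself create the effect? Its coils are roughly several nanometres across, so confinement may slow the final drainage and help the film persist. To be the cause of islands, though, it would have to provide the driving force, and the substrate's affinity for glycerol already does that. Small molecules also move readily between silicone chains. I would expect the oil to influence timing, and whether rupture comes first in a thinner oil, without making the islands an artefact.

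I therefore expect interference rings as each drop approaches, followed by a nearly uniform patch a few micrometres across as the film thins. Over hours, small glycerol islands should appear on the SU-8 beneath the drop, then grow and merge, while drop-free cells stay blank. If an island eventually bridges to the drop, the wetted area will expand abruptly, but wetting begins before that, by diffusion through the unbroken film.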